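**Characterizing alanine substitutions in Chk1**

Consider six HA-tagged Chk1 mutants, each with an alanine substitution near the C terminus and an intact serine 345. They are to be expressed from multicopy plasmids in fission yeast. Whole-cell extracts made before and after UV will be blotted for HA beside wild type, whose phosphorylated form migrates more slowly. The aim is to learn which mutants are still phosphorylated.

A multicopy mutant can be phosphorylated without visibly shifting, even when wild type shifts alongside it. Retest every nonshifter by immunoprecipitating Chk1 from 10 mg of extract protein containing phosphatase inhibitors, then blotting separately for phospho-S345 and HA. Include untreated and irradiated mutant, wild-type and S345A samples. Any reproducible, UV-induced phospho-S345 band absent from S345A is positive, even a weak one. Repeat assays with poor recovery or failed controls. When recovery is comparable and wild type responds strongly, report a blank as "no detectable S345 phosphorylation."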